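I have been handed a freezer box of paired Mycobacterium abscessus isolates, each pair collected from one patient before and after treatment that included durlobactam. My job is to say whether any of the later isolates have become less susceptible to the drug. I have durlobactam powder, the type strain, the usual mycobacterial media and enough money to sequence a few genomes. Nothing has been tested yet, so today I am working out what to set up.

Most people would start with broth microdilution and flag any fourfold rise in the minimum inhibitory concentration (MIC). With this drug, that could give me a page of false reassurance. Loss of the penicillin-binding protein PonA1 can raise the MIC more than sixteenfold on agar while moving it twofold or not at all in broth. Other resistant mutants can hide in broth too. Extra replicates would only confirm a shift too small to flag, so the decision that matters is to use agar dilution.

1. I will fill 48-well plates with Middlebrook 7H10 agar containing doubling concentrations of durlobactam, from about 1 to at least 128 mg/L, and leave some wells drug-free.
2. I will settle in advance how to score haze and lone colonies.
3. I will adjust each culture to an OD600 of 0.05 and spot 15 µL per well, running both members of a pair alongside the type strain.
4. After five days at 37 °C, I will record the lowest concentration with no visible growth. The type strain should read about 8 mg/L, and I need to validate the temperature and endpoint here.
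5. I will divide the later MIC by the earlier one. A ratio of four or more that holds in an independent run counts as reduced susceptibility.
6. I will sequence the shifted pairs to confirm relatedness and inspect ponA1. An intact gene will not overturn an agar result.

My report must say that fourfold is a working threshold rather than a clinical breakpoint. The evidence comes from one laboratory strain background, and nobody knows why the formats disagree or what that means for patients or β-lactam combinations. I can check the gap in my own isolates by running broth alongside, but I will not clear any isolate on an unchanged broth MIC.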